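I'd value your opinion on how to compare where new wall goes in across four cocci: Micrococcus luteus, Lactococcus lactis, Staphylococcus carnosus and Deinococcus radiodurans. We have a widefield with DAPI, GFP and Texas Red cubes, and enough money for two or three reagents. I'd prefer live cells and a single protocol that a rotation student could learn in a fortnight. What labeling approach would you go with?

I'd use fluorescent D-amino acids, giving two sequential pulses in different colors. The cells' own transpeptidases incorporate them into peptidoglycan, so one live protocol covers all four species without genetics. Buy BADA for the GFP cube, HADA for DAPI and the membrane stain Nile Red for Texas Red.

1. Grow each species to early exponential phase at 30 °C and measure its doubling time. Use tryptic soy broth for M. luteus and S. carnosus, static GM17 for L. lactis, and TGY for D. radiodurans.
2. Add BADA at 250 µM to 200 µL of culture for one generation to mark existing wall. Keep 50 mM DMSO stocks frozen and dark.
3. Wash twice in warm medium, then add 500 µM HADA for about 10% of a doubling time. Scaling the pulse makes the species comparable.
4. Chill, wash three times in cold PBS, and mount on 1.5% agarose in PBS, since rich media fluoresce. Include 1 µg/mL Nile Red in the pad.
5. Image promptly with a 100× oil objective. Focus in green, because HADA bleaches quickly.
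6. Measure septal and peripheral HADA in about 100 cells from each of three cultures, grouped by division stage.

Expect equatorial bands in L. lactis and mostly septal labeling in S. carnosus and M. luteus. D. radiodurans grows at both septum and periphery, but a 30-minute BADA pulse leaves its septa essentially dark. Longer pulses and HADA may differ, so check both against Nile Red, and don't read a dark septum as absent growth. Compare patterns rather than absolute brightness, because uptake differs between species. Peripheral signal can also reflect remodeling, and a shared septum contains two walls, which inflates its intensity when it labels.

Run a pilot with unlabeled and single-dye controls, since Nile Red can appear in green. If HADA is faint, double the pulse, then, funds permitting, try TADA, which is more photostable, although a Texas Red cube excites it inefficiently. Fluorescent vancomycin is a useful endpoint check for the other three species, but it inhibits growth and may be excluded by the Deinococcus outer envelope.

Have the student spend week one on growth curves and pulse lengths, starting with S. carnosus, and week two on replicates, including one with the dye order swapped.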